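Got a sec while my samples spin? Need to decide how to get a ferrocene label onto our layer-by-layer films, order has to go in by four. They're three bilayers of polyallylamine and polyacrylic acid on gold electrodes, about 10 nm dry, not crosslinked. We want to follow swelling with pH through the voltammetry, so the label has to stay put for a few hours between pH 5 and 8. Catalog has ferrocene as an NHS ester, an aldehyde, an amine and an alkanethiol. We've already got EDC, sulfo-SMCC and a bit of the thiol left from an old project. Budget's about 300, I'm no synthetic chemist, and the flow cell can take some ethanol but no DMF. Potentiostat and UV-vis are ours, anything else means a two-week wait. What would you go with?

Order the NHS ester. It forms amides with polyallylamine that are stable from pH 5 to 8.

Dissolve it in ethanol, dilute to roughly 0.5 mM in pH 8 phosphate with 20% ethanol, and immediately soak the films for two hours outside the flow cell. Avoid Tris. Rinse, then cycle between pH 5 and 8 until the voltammograms repeat, keeping ionic strength constant.

If the signal is weak, label a few percent of the polyallylamine's amines in solution, dialyze, check ferrocene near 440 nm and rebuild the films.

If the ester is unavailable, get the aldehyde plus sodium borohydride and use that solution route, reducing the imine so it can't hydrolyze. Skip your leftover thiol, which can reach the gold and give a signal unrelated to swelling. In excess, it might also displace some of your thin, uncrosslinked film.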